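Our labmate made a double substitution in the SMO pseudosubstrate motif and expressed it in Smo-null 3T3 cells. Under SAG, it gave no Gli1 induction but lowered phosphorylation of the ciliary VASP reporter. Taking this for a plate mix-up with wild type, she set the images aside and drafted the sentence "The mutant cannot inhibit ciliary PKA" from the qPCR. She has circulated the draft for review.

The images should go back in, and that sentence should come out. Gli1 cannot stand in for a measurement of ciliary PKA. The pseudosubstrate mutant W622A/R632A/R633A can show the very combination she saw, so it is no reason by itself to suspect swapped plates. Her data support "The mutant suppressed the ciliary reporter but did not induce Gli1."

To show that the assay can detect a loss of suppression, she should repeat both measurements with A635S, which was designed to convert the motif into a PKA substrate, together with null and wild-type cells. She should expect A635S to read above wild type, though not necessarily as high as the null. Reports from different groups are inconsistent, which makes this check necessary. Ciliary SMO abundance should also match across constructs.

If suppression persists, she can test Gαi/o involvement with 100 ng/mL pertussis toxin for 16 hours, using loss of SSTR3-mediated suppression to verify the treatment. Whatever the outcome, she should not claim normal PKA binding, since the reporter could overlook a partial defect.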